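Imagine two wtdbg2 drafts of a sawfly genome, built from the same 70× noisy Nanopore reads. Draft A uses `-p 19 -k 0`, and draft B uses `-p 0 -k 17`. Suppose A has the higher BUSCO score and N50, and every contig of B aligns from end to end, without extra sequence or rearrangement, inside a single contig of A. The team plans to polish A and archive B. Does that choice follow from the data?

Every contig of B fits inside a single contig of A, and that detail settles the choice. The reasoning starts with what an assembly contains.

1. An assembler links overlapping reads into contigs and stops where it cannot find or resolve a continuation. A draft therefore offers two things, the sequence it includes and the joins that put that sequence in order.

2. BUSCO totals and N50 summarize these without saying which genes are present or where the breaks lie. Higher scores alone would not show that A contains everything useful in B.

3. That matters when runs are complementary. With noisy reads from an aphid, ordinary and homopolymer-compressed seeds, the two types used here, can recover different genes and break in different places. Merging can then beat both inputs. Such a gain requires the weaker draft to supply sequence or joins that the stronger lacks.

4. Take sequence first. Let S(A) and S(B) be the genomic regions represented in each draft. All of B aligns within A with nothing left over, so S(A) ∪ S(B) = S(A). Even if BUSCO detected a gene only in B, the corresponding region would already be present in A, ready for polishing.

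5. Now take joins. A contig of B that bridged a break in A would align partly to one contig of A and partly to another. A contig that extended A would overhang an end. Each lies wholly within one contig, so neither case occurs.

6. B thus contributes no sequence and no joins. Merging would add processing and validation work with nothing to recover.

The team's choice between these drafts is right. They should archive B and finish A as usual, for instance with three long-read Racon rounds, three Pilon rounds if short reads are available, and Purge Haplotigs, followed by their routine quality checks.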